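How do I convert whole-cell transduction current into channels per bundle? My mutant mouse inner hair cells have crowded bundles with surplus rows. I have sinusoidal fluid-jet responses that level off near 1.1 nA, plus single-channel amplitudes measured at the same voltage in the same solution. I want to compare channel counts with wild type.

Dividing that plateau by the single-channel current could undercount channels. Crowded rows may remain understimulated, and stronger sinusoids can tear them apart first. Record two identical, safe bursts with a step toward the tallest row between them. Increase only the step, keeping the bundle intact, until the second response stops growing. A second-to-first peak-to-peak ratio above one suggests missed current. Divide the largest reproducible current by your single-channel amplitude, treating the count as a minimum. This approach has little validation, so include step-free pairs in both genotypes to exclude repetition effects.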